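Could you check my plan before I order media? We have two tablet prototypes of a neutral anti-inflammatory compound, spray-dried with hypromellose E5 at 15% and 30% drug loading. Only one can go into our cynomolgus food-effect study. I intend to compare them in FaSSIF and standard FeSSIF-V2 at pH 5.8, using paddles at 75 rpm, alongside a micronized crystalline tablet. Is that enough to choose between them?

Go ahead with the two media you have chosen. Measure crystalline solubility in each, load at least about twice that amount, and run all three tablets in triplicate. Divide dissolved concentration by the matching solubility, and favor the prototype that rises promptly above 1 and best sustains that advantage.

I would ask for more if the matrix were an enteric polymer such as HPMCAS-HF. That material has to ionize to dissolve, so a good curve at pH 5.8 can conceal very poor release at 5.0–5.5. Fed cynomolgus monkeys reportedly span about pH 5–6 in the intestine, and drug left inside a wet, undissolved matrix may crystallize. For such a tablet, you would cover the whole interval and inspect the residue for signs that food could reduce and greatly delay absorption.

Your carrier, though, is plain hypromellose. Despite the similar name, it lacks the acidic groups responsible for that behavior, and your compound is neutral too. Additional pH levels are unlikely to change your choice. Take the better prototype into the animal study.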